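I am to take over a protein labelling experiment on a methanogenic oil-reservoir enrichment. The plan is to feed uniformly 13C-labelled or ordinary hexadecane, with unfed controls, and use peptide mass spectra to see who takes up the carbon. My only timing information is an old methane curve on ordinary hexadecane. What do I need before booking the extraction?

I need a methane curve for each substrate. Such cultures can start many weeks later on labelled hexadecane, and nobody knows why. Reading peptides instead of DNA changes nothing about the incubation, so one extraction date could pair growing controls with barely labelled cells. I can't assume a delay or its length for our culture and lot. I'll prepare spare labelled bottles, reserve extra months, and measure at least three bottles per treatment fortnightly, subtracting unfed background. I'll extract only active bottles, as each treatment reaches its own exponential phase.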